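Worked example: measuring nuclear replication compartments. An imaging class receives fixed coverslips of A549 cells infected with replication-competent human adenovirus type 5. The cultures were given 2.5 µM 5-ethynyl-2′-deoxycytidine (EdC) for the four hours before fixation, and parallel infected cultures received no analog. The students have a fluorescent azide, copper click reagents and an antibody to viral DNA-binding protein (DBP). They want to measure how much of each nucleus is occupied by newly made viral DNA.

Check the host line first. In HEK293 and HER911 cells, adenovirus replicates without useful EdC labeling, so those lines call for 5-vinyl-2′-deoxyuridine and an intercalating acridine orange–tetrazine probe. These coverslips carry A549 cells, in which EdC labels viral DNA well, and the standard procedure applies.

Permeabilize the cells, immunostain DBP, and perform the copper-catalyzed azide reaction. Set the threshold using identically stained cultures that received no analog. For each cell, divide the area positive for both EdC and DBP by the nuclear area.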